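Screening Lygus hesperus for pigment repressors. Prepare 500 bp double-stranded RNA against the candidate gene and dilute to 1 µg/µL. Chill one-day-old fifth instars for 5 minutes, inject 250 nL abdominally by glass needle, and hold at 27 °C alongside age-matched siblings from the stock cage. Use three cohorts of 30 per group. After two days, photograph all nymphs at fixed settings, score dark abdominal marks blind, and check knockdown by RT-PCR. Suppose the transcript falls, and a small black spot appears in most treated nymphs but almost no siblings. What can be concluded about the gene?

Insects seal punctures by activating phenoloxidase, which deposits black melanin at the wound within hours. A glass needle therefore commonly leaves a small dark scar, whatever it delivers. Here only the treated nymphs were injected, so wounding alone predicts a single abdominal spot in that group and almost none in their siblings. Blind scoring and replication cannot remove that difference. The RT-PCR supports knockdown, but nothing can yet be concluded about pigment repression. Repeat with siblings chilled and injected identically with an unrelated double-stranded RNA, such as GFP, and record the puncture site. Extra pigment away from the wound, relative to those controls and ideally followed through the adult moult, would support a repressor role.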